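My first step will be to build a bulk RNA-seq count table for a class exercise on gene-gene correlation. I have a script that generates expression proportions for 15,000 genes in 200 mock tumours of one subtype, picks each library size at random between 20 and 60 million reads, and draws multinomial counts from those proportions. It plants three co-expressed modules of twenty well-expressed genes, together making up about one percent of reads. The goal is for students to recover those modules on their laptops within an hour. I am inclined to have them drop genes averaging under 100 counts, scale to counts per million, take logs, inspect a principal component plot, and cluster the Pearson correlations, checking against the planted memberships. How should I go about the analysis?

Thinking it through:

Counts per million are proportions, so a surge in one group of genes pushes all the others down and can create correlations. That matters when the changing genes hold a large share of the reads. Here the three modules together hold about one percent. Even if all of them doubled at once, everything else would fall by only about one percent, which is smaller than the counting noise for most genes. With a single subtype, there is also no large group difference to dominate the correlations.

Sequencing depth could leave a trace after scaling, because sparse counts behave badly on a log scale. However, a gene averaging 100 counts at 40 million reads still expects about 50 in the smallest library, giving roughly 14 percent sampling noise and essentially no zeros from sampling alone. Depth is also drawn at random, so it does not track module activity. Nor should the filter remove the signal: one percent of 40 million reads, shared among sixty genes, is about 6,700 counts each, with sampling noise near one percent.

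Next I wonder about chance correlations among so many pairs. With 200 tumours, a null correlation has a standard deviation of about 0.07. Across at most 112 million pairs, the largest accidental values should be around 0.4, but these will be scattered pairs. A module has 190 internal pairs rising together, which chance is very unlikely to imitate, and the known memberships let students see exactly how well they did.

That leaves the laptops. Even an unfiltered matrix of 15,000 by 15,000 correlations takes 1.8 gigabytes in double precision, and filtering shrinks it quadratically. Computing and clustering it should take minutes on an ordinary modern machine.

I am confident the analysis suits these data, so go ahead as you intended. Have the students filter, scale to counts per million, take logs, inspect the principal components, cluster the Pearson correlations and compare their clusters with the planted modules.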